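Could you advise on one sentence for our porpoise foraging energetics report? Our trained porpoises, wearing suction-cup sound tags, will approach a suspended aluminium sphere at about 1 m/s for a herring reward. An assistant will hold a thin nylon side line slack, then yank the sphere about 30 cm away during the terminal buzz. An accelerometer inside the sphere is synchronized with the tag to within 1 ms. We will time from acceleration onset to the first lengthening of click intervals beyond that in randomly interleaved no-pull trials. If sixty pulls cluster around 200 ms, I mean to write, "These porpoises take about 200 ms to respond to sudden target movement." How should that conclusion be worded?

Does the porpoise hear anything change at the moment the accelerometer first stirs? It follows the sphere by echoes, and your line starts slack. As the line tightens, it will tend to swivel the sphere until the attachment faces the pull. The sensor registers that, but a sphere reflects alike from every side and thin nylon reflects little. Your clock could therefore be running before there is a stimulus. Neither good synchronization nor sixty repeats would remove that shared head start.

The tag offers a better zero. Plot echo range for successive clicks, and a brisk pull appears as a V where the sphere starts outrunning the animal. That acceleration tends to precede this by roughly 100 ms is a result from limited experimental work, which the geometry alone would not give you. Comparing both times in a few trials will show your own offset.

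Retime each clear trial from the apex of the V, since 200 ms may be about twice the real latency. Then fill in the measured figure: "These porpoises lengthened their click intervals about X ms after echoes showed the target starting to recede."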